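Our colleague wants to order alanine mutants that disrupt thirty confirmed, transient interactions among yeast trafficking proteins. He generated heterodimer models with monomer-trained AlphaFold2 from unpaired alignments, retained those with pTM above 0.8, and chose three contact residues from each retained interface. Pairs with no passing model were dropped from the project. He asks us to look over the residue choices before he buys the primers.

Misdocked models from this procedure usually contain two well-folded chains, often with hardly any packing between them. That is probably why interface energy identifies correct docking better than pTM does. Since every residue choice depends on the pose, the model selection needs revisiting before anything is ordered.

He should return to all the models, including those of dropped pairs, and relieve clashes with Rosetta FastRelax, constraining backbone and side chains to their input positions without ramping. Next he should calculate REF15 cross-interface binding energy in InterfaceAnalyzer and design mutants from models scoring around −16 Rosetta units or less. Those that also have high confidence come first, but those with ordinary confidence remain candidates. Switching to interface pLDDT would gain little, because it too can confuse moderately accurate poses with wrong ones.

Experience elsewhere is mixed, so he should verify the cutoff and energy's advantage on solved trafficking complexes. Where passing models of one pair disagree, he should choose mutations that distinguish them, since the lowest energy is not known to identify the best.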